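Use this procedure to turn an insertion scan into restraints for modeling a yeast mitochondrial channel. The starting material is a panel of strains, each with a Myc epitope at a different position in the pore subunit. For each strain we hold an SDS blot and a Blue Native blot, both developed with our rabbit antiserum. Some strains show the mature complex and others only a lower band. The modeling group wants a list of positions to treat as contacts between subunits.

Verify each apparent assembly failure before exporting it. Antiserum can detect a subcomplex strongly while missing the same mutant's mature complex, and a false contact will distort the model. Steps 2 and 4 matter most.

1. Confirm mitochondrial delivery by fractionation and protease accessibility, with a protected protein to show membrane integrity. Check detergent extraction too. Mistargeted or insoluble protein says little about contacts.
2. Prepare two native blots from each extract, and develop one with antiserum and one with anti-Myc. Either may reveal what the other misses. Include untagged wild type, a null if viable, and a functional strain tagged elsewhere to establish specificity and detection.
3. Titrate both antibodies on native samples and vary the exposure, because conditions chosen for denatured protein may miss scarce complexes.
4. Assay function independently, because both probes can fail together. Test complementation at native expression. Seek the wild-type conductance class in at least 100 insertion events across three or more bilayers, with a null control for crude fractions. Conductance reflects assembly only if it depends on oligomer size.
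5. Remove a position from the failure list if either antibody shows a specific mature band. Partial defects remain possible, but do not weight restraints by intensity, which cannot reliably give the assembled fraction.
6. Withhold positions that retain function without a mature band. The complex may be masked, rare or detergent-sensitive, or a smaller form may be active. A second SDS dimension or mass spectrometry of gel slices is a reasonable, though unproven, way to investigate.
7. Submit positions where both probes find only smaller forms and function changes to match. Mark them as soft restraints, since insertions can act at a distance.

There is too little evidence to assume an error rate for single-antibody calls, so check every position you intend to submit.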